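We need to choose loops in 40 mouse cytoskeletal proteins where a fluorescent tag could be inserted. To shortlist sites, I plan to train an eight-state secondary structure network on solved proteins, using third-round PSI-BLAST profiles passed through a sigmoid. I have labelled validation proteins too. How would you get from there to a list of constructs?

Before picking sites, compare your planned input with raw log-odds profiles from rounds 1 and 2, joined into 40 columns. For the eight-state network SecNet, that combination is nearly two percentage points better than round 3, and dropping the sigmoid adds about half a point. If this carries over, your current plan would base the shortlist on more mislabelled residues. Outcomes aren't uniform across labs, so train both with several seeds and score your validation proteins. Shortlist loops with the clearly better model, or the cheaper one if they match.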